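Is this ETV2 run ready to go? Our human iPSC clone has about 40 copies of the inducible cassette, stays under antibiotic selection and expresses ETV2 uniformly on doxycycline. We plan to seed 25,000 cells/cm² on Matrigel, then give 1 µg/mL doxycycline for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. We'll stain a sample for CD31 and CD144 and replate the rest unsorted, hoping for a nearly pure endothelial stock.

Best answer: Most people would ask about transgene silencing, but uniform ETV2 expression takes care of that.

What catches my eye is that you're driving cells straight to a fate under conditions designed for taking them there gradually. Sharing an endpoint doesn't mean that two methods share requirements, and a fully active switch can still give a mixed population in the wrong surroundings.

Your recipe is LaSR, which suits differentiation through mesoderm. With direct ETV2 induction it can leave only about a third of the cells double positive, so your unsorted stock could be mostly something else. Sparse seeding also works against you. Insulin, present in Advanced DMEM/F12, can reduce purity, but it can't be the whole explanation, because mTeSR contains it and can give about 80%. The mechanism is unknown.

The base medium can decide whether you need a sorter, so change it before you start. Seed 100,000–300,000 cells/cm² in mTeSR with ROCK inhibitor. Next day, when they are almost confluent, switch to plain DMEM/F12 plus your doxycycline for three days, which can give over 95%. Leave out ITS, N-2 and standard B-27, all of which bring insulin back. Experience varies among labs, so keep a LaSR well at the same density and compare by flow on day 3.

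Expect the count to drop during induction. Make it up afterward by replating at about 30,000 cells/cm² on collagen IV, in human endothelial serum-free medium with 20 ng/mL FGF2 and 2% B-27, whose insulin is acceptable by then.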